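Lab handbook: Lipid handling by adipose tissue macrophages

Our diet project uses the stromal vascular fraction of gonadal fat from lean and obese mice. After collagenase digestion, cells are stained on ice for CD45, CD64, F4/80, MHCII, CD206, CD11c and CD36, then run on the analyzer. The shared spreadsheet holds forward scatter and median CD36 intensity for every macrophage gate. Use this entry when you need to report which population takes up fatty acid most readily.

Do not rank uptake from the spreadsheet. In the naive mouse peritoneum, both size and cold CD36 staining give the wrong order: small MHCII+CD206+ macrophages are dimmer than F4/80-high residents but take up more BODIPY C16. MHCII-high cells also gain surface CD36 within 20 minutes at 37 °C, so a cold stain can understate what is available during uptake. Test whether fat behaves similarly.

1. Fix and permeabilize an aliquot. Stain CPT1A, SDHA, ACC1 and G6PD for two hours at 4 °C with Fc block. Provisionally favor the population richer in catabolic CPT1A and SDHA over one richer in anabolic ACC1 and G6PD, because that pattern accompanies high peritoneal uptake.

2. Look up Cd36 and Pparg in any matching transcript data. Both follow uptake in the peritoneum. If transcripts and enzymes jointly contradict the surface stain, distrust the stain as a predictor.

3. Measure uptake, because profiles are only a guide. Incubate one million cells for 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Wash twice in cold BSA-containing buffer, stain for viability and surface markers, and acquire immediately. Pair populations within each mouse. This step decides the ranking.

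4. Stain CD36 on one aliquot kept cold and another warmed for 20 minutes. Subtract background and divide warm by cold intensity. A ratio above one suggests understated availability. Calculate it per gate, since abundant cells can hide a minor population's shift.

5. Compare TMRM with MitoTracker. Greater membrane potential at similar mitochondrial mass is consistent with more active catabolism and marks the high-uptake peritoneal subset.

Report the result as uptake, which does not establish oxidation. An internal CD36 pool remains a hypothesis, and claiming CD36 dependence requires blockade or deletion.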